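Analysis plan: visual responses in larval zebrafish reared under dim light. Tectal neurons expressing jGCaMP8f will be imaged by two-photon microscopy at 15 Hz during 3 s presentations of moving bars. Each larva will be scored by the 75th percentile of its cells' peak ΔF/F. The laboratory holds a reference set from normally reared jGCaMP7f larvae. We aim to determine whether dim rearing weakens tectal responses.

We will first image normally reared jGCaMP8f siblings with the same bars, frame rate and analysis, and derive normal limits from their per-larva scores. The jGCaMP7f reference could make healthy larvae appear impaired. Despite its larger single-spike response, jGCaMP8f gives only about 0.4 times the jGCaMP7f peak for gratings in mouse cortex at 30 Hz. Brief peaks fall between frames, and faster decay probably limits build-up. That factor cannot be assumed for fish at 15 Hz, so archived scores will be converted only with a ratio measured under our conditions.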